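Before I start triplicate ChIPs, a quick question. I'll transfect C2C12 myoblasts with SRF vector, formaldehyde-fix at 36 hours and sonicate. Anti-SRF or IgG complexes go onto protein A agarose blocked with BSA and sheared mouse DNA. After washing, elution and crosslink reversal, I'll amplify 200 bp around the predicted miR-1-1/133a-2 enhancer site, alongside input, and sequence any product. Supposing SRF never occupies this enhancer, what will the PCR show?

Let's ride along with the enhancer, assuming SRF never touches it. For 36 hours it sits in a myoblast nucleus, then formaldehyde fixes it to its neighbours and sonication leaves it on a short fragment. When the antibody arrives, it has no SRF to be caught by. It might stick to a bead, or be crosslinked to something the antibody cross-reacts with. But we wash away most sticky chromatin, IgG reports what remains, and cross-reaction would need an abundant off-target protein at this very locus. We'd expect only modest background from those routes.

Now let's follow a second copy, one that was never in our cells. It arrives in the sheared mouse DNA we use for blocking. C2C12 cells are mouse too, so it carries the same primer sites. It meets the beads first, while their sticky surfaces are free, and settles in. Some copies survive the washes, come off during elution, sit unharmed through crosslink reversal and purify with our sample. The polymerase cannot tell where they came from.

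Are there enough to matter? A microgram of mouse DNA holds roughly 300,000 copies of a single-copy locus. If we block with around 10 µg and only 0.1% carries through, we have roughly 3,000 copies, less any broken within the amplicon. That is easily amplified and could rival a real ChIP yield.

So we should expect the 200 bp band in both the anti-SRF and IgG lanes, probably at similar strength, as well as in input. Sequencing will return the correct enhancer without showing any occupancy, and the same background could hide real binding. Before starting, let's block fresh beads with BSA plus salmon sperm DNA or yeast tRNA, check that a beads-only, no-chromatin sample is blank, and measure enrichment by qPCR against IgG and an unbound locus.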